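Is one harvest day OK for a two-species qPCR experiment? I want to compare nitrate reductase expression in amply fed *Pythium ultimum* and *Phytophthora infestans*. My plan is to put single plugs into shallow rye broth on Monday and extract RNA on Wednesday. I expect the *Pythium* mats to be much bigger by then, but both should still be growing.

Stagger the harvests. Both organisms keep growing after the free amino acids run out, with about half gone at 20% coverage and almost none left at 80%. On Wednesday you could be comparing depleted *Pythium* with better-supplied *Phytophthora*.

Aim for 20% coverage, roughly Tuesday for *Py. ultimum* and Wednesday for *Ph. infestans*. Plugs vary, so measure free amino acids in each dish's deproteinized broth, relative to unused broth. Keeping those with 40–70% left is a starting suggestion only. Throw out the overly depleted cultures and extract from similarly supplied ones.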